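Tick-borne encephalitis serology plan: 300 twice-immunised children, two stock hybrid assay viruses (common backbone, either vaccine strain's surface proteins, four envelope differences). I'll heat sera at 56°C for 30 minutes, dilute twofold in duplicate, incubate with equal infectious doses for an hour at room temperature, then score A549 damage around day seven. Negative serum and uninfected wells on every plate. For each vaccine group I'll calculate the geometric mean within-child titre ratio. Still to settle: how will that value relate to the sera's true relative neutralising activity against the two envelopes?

I'll start with the antibody. Heating removes complement activity while leaving IgG essentially intact, and the same serum goes against both viruses, so handling losses and the child's overall response level cancel in the ratio.

Next the antibody meets virus. Equal infectious doses needn't contain equal amounts of envelope, so I wonder whether noninfectious particles in one stock could soak up antibody. To matter, they would have to bind a substantial share of it at the endpoint dilution. At ordinary assay doses antibody is generally in large excess, and the fraction neutralised depends on its concentration and affinity. A modest difference in particle content should therefore do little.

Whatever escapes then infects the cells and becomes visible damage. Could one hybrid spread more slowly and so look better neutralised? It would have to be slow enough to leave infected wells looking healthy at day seven. With a common backbone, only four envelope differences and a week for amplification, I think that is unlikely, especially if the doses were measured by the same A549 readout. The negative-serum wells and a back-titration would reveal a serious mismatch.

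Finally, damage becomes a titre. Twofold steps make each child's ratio coarse, but rounding largely averages out over groups this large. Titres outside the dilution range lose more information, and assigning them a boundary value tends to pull ratios towards one. After two doses most children should be measurably positive, so I would dilute high sera further and report how many fall below the limit.

I expect each group's geometric mean ratio to track the true relative neutralising activity closely, without a substantial built-in bias. A value of two means that those sera typically neutralise one hybrid at twice the dilution needed for the other under these conditions, reflecting the envelope differences taken together.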